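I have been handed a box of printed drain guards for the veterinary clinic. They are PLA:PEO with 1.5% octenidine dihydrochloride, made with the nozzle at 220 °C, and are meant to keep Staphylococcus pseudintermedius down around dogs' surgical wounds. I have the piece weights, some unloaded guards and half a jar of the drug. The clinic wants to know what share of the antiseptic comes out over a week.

My first thought is water, since the powder dissolves in it. But the drug in these guards has been through the nozzle, and that heat can leave it barely water-soluble while still antimicrobial. Water could show next to nothing from a blend that would give up most of its load in surfactant.

So I need the solubility of heated drug. I'll hold some powder at 220 °C for five minutes, also mimic any earlier extrusion, and measure how much dissolves at 37 °C in 2 wt% Tween 20 (20 g plus 980 g water). Each guard gets 20 mL, or more if 3 × drug load / that solubility demands it.

I'll shake at 37 °C and 100 rpm, replace each 1 mL sample with warm medium, and correct for the drug withdrawn. Readings at 280 nm need standards in each medium and unloaded guards as blanks. Afterwards I'll extract whatever remains.

Tween probably flatters delivery to a dog's wound, so water and simulated wound fluid go alongside. Evidence for the heat effect is thin, so I'll check unheated powder too.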